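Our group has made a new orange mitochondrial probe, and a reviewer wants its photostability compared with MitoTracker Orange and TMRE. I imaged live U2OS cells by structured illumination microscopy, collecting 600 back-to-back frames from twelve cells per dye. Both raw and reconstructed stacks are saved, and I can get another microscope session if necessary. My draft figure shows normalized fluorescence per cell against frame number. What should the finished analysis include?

The essential addition is intensity measured within mitochondria at every time point. Photodamage can let a dye escape to the endoplasmic reticulum (ER), where it remains fluorescent. Your draft credits that as surviving signal, even after background subtraction, so a leaky probe may outrank a better one.

1. Confirm that illumination and initial cell brightness were similar across dyes. If they were not, adjust the settings or loading concentrations and record again.
2. Check whether reconstruction rescales each frame. If so, take intensities from the averaged raw images for each time point.
3. Keep a fixed outline for each cell, and add an empty region nearby.
4. Lightly smooth a copy of the stack and compute a new Otsu threshold per frame, treating all dyes alike. Mitochondria wander out of a static mask, while a constant threshold drops fading pixels and hides loss.
5. Review masks from the beginning, middle and end. Where they capture ER or lose dim mitochondria, truncate the curve or segment an independent mitochondrial marker.
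6. From unsmoothed data, obtain means for the mask (M), cell (C), cytoplasm outside a slightly dilated mask (O), and empty region (B).
7. Graph [M(n) − B(n)]/[M(1) − B(1)] together with the same expression for C. Rank on the mitochondrial curve, giving frames to 20% loss and retention at frame 600.
8. Graph (O − B)/(M − B). An upward trend, initial brightening, or a cell curve above the mitochondrial one points to relocation. Verify it with line profiles in cells expressing an ER marker.
9. Measure full width at half maximum across reconstructed mitochondria, and report when it reaches 125% of baseline as your phototoxicity score.

The masking rule and ratio are not validated standards, so shift the thresholds modestly and see whether the order holds. Call the result usable signal, because it combines bleaching, leakage and dilution by swelling. A claim about photochemistry alone needs immobilized dye.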